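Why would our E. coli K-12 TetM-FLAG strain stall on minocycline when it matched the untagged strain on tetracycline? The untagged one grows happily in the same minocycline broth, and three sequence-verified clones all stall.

Most likely the FLAG tag partly impairs TetM. A tag can leave resistance to one drug intact while cutting it for a close analogue, or your tetracycline condition may have been too forgiving to reveal the loss. TetM dislodges these drugs from the ribosome, and minocycline binds more tightly, so a weakened protein could cope with one and fail on the other. A C-terminal tag is particularly suspect, because that end of TetM contacts the ribosome near the decoding centre and supports the domain that displaces the drug. Three verified clones and a healthy untagged control make stray mutations or bad broth unlikely.

The next possibility is that tagging lowered the amount of TetM, through poorer stability or, especially at the N-terminus, poorer translation. Also check that the tagged strain's host or vector doesn't carry a tetracycline efflux gene, such as the one in pBR322. That could conceal completely inactive TetM while giving little protection against minocycline.

The quickest test is a twofold MIC series of both drugs on tagged, untagged and matched no-TetM strains. Cover about 0.125 to 128 µg/mL with fresh drug, inoculate at about 500,000 cells per mL, and read after 16 to 20 hours. Trust a twofold difference only if it repeats. Lower MICs for both drugs indicate a general loss of activity or expression, while a drop for minocycline alone suggests a drug-dependent defect. Tetracycline resistance in the no-TetM strain points to another resistance gene. An anti-FLAG blot can reveal degradation, but comparing abundance with untagged protein needs a TetM antibody or mass spectrometry.

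If you only need to follow expression, the strain may still serve, provided its MICs stay well above the no-TetM strain's on every drug you'll use. Choose doses below its own MICs, checking growth and blots, compare any mutants with this tagged strain, and report the tag's cost for each drug.

If little protection remains or you need native activity, I'd move FLAG to the other end with a flexible linker of five to ten residues, keeping the promoter and ribosome binding site unchanged. If low abundance is the problem, modestly stronger expression may fix it, though that can also mask a defective protein. Repeat the MIC comparison on both drugs with any new construct. If neither end works, use untagged TetM for the resistance experiments and measure it by targeted mass spectrometry.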